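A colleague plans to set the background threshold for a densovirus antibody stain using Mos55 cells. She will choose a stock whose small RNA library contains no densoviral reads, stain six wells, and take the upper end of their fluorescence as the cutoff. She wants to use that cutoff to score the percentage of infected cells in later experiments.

The cutoff depends on an unverified negative. Mos55 cells can carry densovirus with no detectable densoviral small RNAs, and any real staining in those wells could raise the threshold and hide positive cells later.

She should first run RT-PCR on DNase-treated RNA for two viral regions and a host transcript, with positive, no-template and no-reverse-transcriptase controls. A confirmed positive means the stock counts as infected, however empty its library. She should set the threshold only with cells that test negative while all those controls work.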